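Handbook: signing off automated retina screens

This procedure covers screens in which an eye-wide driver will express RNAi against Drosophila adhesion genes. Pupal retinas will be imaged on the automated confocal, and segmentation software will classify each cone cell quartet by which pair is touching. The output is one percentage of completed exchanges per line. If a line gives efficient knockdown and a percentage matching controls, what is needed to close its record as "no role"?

1. Rerun the line as marked RNAi clones. Uniform depletion can miss a participant: Hibris knockdown across the quartet changes little, whereas knockdown only in cells losing contact stalls a sizeable minority.

2. Extend segmentation to both primary pigment cells and export each cell's marker status. Losing Roughest from these two surrounding cells disrupts most exchanges.

3. Accept only retinas whose wild-type clusters have finished, so that immaturity isn't counted as failure.

4. Bin clusters by how many cells are marked in the contact-losing, contact-gaining and pigment pairs. A single percentage per line dilutes the sensitive bins.

5. Compare each mixed bin's failure fraction with the bin marked in all six cells. A higher fraction exposes an effect that uniform knockdown masks.

Is this certain to uncover something? You can rely on it to test boundaries between depleted and normal cells, which no number of uniformly depleted retinas can do. Whether other adhesion families behave like Hibris and Roughest is not established, so your line may still score normally. Require the binned results before signing off any "no role" record.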